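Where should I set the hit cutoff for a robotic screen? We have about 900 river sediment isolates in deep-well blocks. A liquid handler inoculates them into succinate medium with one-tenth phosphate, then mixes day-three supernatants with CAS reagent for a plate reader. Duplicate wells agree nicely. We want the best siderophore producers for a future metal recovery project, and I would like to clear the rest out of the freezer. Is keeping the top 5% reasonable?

Keep everything until you have screened on at least one more carbon source. Some strong producers make almost nothing on succinate, while others look negative on glucose. Duplicate wells cannot reveal this, since both share the same medium. Your reduced phosphate protects the assay, but it can also cost up to about two thirds of the yield.

1. Preculture in rich medium, wash three times in saline, and inoculate M9-type medium without added iron.
2. Run parallel blocks on 20 mM glucose and on succinate. This is the most important change. Add 5 mM benzoate as a third condition if capacity allows.
3. On several isolates, compare about 70 mM phosphate with one-tenth strength. Record biomass and final pH, since phosphate also buffers, and keep full strength if it yields more.
4. Collect on days 3, 5 and 9 to catch both early and late peaks.
5. Have the robot dilute full-phosphate supernatants and medium blanks fivefold in water, or further to reach the linear range. Make desferrioxamine B standards in equally diluted medium, and check that this medium reads like water with CAS. Fall back on low phosphate if dilution hides weak producers.
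6. Add reagent and read at 630 nm once stable. Convert (blank − sample)/blank through the standard curve and multiply by the dilution factor.
7. Apply your cutoff to each isolate's best titer across conditions. The values are semiquantitative, so keep near ties.
8. Also spot isolates on CAS agar. Poor liquid growth, or a halo despite a negative well, earns an isolate another medium.

For finalists, try 0.2–1% iron-free casamino acids, which may raise titers, and confirm binding of your target metal directly. Evidence on substrate preferences covers few strains and establishes no universal recipe, so let your own blocks decide. If the project later fixes a feedstock, rank on that.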